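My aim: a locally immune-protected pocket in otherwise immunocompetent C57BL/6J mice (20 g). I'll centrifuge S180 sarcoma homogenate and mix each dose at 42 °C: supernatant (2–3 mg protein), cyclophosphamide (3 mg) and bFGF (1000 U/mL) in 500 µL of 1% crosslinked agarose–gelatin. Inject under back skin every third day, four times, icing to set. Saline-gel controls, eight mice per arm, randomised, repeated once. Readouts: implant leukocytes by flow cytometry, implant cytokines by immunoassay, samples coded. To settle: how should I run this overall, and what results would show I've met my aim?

A gel depot acts locally when its drug is active where it is placed and stays there. Cyclophosphamide has neither property. It is a small, water-soluble molecule that should leave a 1% gel within hours, and it is a prodrug activated mainly in the liver. Its active metabolites will therefore reach the pocket through the same circulation that supplies the marrow and spleen. Your 3 mg is 150 mg/kg per injection, or 600 mg/kg over nine days, enough for marked systemic leukocyte depletion and possibly serious toxicity.

Tumour factors could also escape and alter immunity elsewhere. However, proteins leave the gel more slowly, and suppressive factors make up only a small part of a crude extract, so their systemic effect is probably minor beside the drug's.

As written, I would expect fewer implant leukocytes and probably lower cytokines than in saline gels, because the whole mouse is immunosuppressed. Implant readouts alone would make that look like success.

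I would drop cyclophosphamide and compare extract plus bFGF with bFGF alone and saline gel. If you need a drug, pilot a directly active one in a slow-release carrier, such as low-dose dexamethasone microspheres. Give each mouse a second, untreated gel at a distant site and put the same allogeneic cells in both, since a quiet pocket means little without a challenge. Add blood counts, spleen cellularity, body weight and the response to an unrelated antigen given during treatment. You will have met your aim if cells survive longer in the treated pocket, with less effector infiltration, while the distant graft is rejected on the control schedule and systemic responses remain normal.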